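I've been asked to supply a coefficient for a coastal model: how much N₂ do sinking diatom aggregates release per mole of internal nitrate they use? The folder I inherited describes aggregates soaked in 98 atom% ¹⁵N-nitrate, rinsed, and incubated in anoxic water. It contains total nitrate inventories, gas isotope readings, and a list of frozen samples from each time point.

What catches my eye is that 98% describes the soaking solution, and nobody measured enrichment inside the aggregates. Their existing nitrate could leave the store half labeled or less, making my coefficient two or three times too small. I'll extract three time-zero samples and measure f, their ¹⁵N-nitrate divided by total nitrate. Provided f held steady, the nitrogen yield is (excess ²⁹N₂ + 2 × excess ³⁰N₂) / (f × total nitrate used), which I'll halve to get moles of N₂. Until then, I can't treat unrecovered nitrogen as retained in the water.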